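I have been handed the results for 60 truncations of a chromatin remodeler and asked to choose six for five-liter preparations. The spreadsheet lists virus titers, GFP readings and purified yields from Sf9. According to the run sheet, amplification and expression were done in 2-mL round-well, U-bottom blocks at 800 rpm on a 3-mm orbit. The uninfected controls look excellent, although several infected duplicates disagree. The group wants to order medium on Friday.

What catches my eye is 800 rpm on that small orbit, where these blocks need about 1,200. Infected Sf9 swell and drop out of suspension sooner, so the excellent controls do not reassure me. Ranking these yields could discard good constructs whose cells simply sank.

I will repeat both amplification and expression at 1,200 rpm, since the stocks may have suffered too. I will count the upper liquid of swollen cultures straight after stopping and again after resuspension. If the counts agree and a reference construct matches its flask yield, I will pick six from the new data.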